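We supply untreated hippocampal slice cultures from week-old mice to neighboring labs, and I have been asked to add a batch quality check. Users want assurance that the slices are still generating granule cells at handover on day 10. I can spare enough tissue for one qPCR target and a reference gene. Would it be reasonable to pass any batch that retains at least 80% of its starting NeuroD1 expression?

That rule could pass batches that have lost about 90% of their granule cell production, because bulk NeuroD1 can stay high through two weeks of culture. Make DCX your target. Like Hes5, it roughly halves by day 3 and later approaches 20–30%.

Compare pools of four to six slices at cutting and handover. With ΔCt as DCX Ct minus reference Ct, report 100 × 2^−(handover ΔCt − mean cutting ΔCt). This percentage understates the loss, and the evidence is limited, so check it against BrdU/Prox1 counts in sister slices before setting a pass mark.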